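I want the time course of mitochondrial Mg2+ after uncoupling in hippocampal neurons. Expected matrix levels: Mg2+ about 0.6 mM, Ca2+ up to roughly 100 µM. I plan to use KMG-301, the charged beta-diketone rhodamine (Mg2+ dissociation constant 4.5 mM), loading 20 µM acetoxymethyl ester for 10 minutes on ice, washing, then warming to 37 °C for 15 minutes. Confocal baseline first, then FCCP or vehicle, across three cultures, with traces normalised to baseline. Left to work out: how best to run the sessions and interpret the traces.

Run the sessions as planned, and read a change relative to vehicle as a change in matrix free Mg2+, with dimming meaning a fall. Record a few minutes of stable baseline, image every 5–10 seconds at low, fixed laser power, and alternate the order of FCCP and vehicle dishes. Subtract background, normalise each cell, and average within cultures, reporting onset, half-time and amplitude with n = 3.

Uncoupling also releases mitochondrial Ca2+, so could the probe be following that? The charged beta-diketone favours Mg2+ and binds Ca2+ only weakly, in the millimolar range or above. At 0.6 mM, Mg2+ occupies about 12% of the probe. Even granting Ca2+ equal affinity, the 100 µM ceiling would occupy only about 2%, and resting neurons, with matrix Ca2+ roughly a hundredfold or more below that ceiling, would contribute almost nothing. Calcium therefore needs no correction here.

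Because Mg2+ is well below the dissociation constant, fluorescence will change nearly linearly with concentration, so the normalised traces should preserve the shape of the time course.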